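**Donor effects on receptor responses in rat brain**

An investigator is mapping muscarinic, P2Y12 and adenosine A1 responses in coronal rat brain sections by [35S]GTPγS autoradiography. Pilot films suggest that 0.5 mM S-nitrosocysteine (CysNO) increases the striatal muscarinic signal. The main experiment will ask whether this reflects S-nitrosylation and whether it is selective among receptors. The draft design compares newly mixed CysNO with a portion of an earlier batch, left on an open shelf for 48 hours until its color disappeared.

First, reclassify the shelf sample as an experimental treatment, and add untreated and pH-matched vehicle sections as the references. Test it against all three receptors. A1 is especially informative because fresh donor barely affects it. If all responses vanish, the sample is probably interfering nonspecifically and cannot be the negative control. It may fill that role only after proving inactive.

This matters because CysNO aged in light and air can remove almost all receptor-stimulated binding. Measured against such a reference, even a treatment that did nothing would appear strongly stimulatory. Loss of color confirms only loss of the donor. Decomposition products are the likely cause, but the active species, the speed of onset and the reversibility are unknown. The evidence is qualitative and limited to this donor and aging condition in brain sections.

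Complete the experiment as follows.

1. Just before use, combine 100 µl each of 100 mM sodium nitrite, 150 mM HCl and 100 mM cysteine. Keep the mixture dark for ten minutes, add 150 µl of 100 mM NaOH, and determine the concentration from absorbance near 335 nm.
2. Expose the sections for one hour during GDP loading. Exclude light and dithiothreitol, and include 1 mM EDTA.
3. Include agonist-free sections in each group, because fresh donor may elevate basal binding. Express each response as 100 × (treated agonist − treated basal) / (untreated agonist − untreated basal).
4. Label a parallel set in the presence of 1 mM dithiothreitol or reduced glutathione. The effects of fresh donor should be lost.
5. Repeat the treatment with newly prepared S-nitrosoglutathione, and run nitroprusside and 8-bromo-cGMP for comparison.

A thiol-reversible change produced only by the S-nitrosothiols is evidence for S-nitrosylation, although these tests cannot distinguish it from S-thiolation.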